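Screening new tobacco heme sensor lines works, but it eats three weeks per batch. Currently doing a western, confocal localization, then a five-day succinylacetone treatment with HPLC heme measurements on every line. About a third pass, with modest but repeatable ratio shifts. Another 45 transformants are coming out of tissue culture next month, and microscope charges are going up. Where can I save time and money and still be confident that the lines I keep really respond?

I'd move the response test to the front and run it on leaf discs in a fluorescence plate reader, saving the western, confocal and HPLC for the best few lines. Your earlier batches have already shown that succinylacetone lowers heme, so you needn't prove that 45 more times.

First, spend a few days checking that the reader can resolve your modest shifts, using two or three known responders, a couple of failed lines and wild type. Float 5 to 6 mm discs on 10 mM MES, pH 5.7, with 0, 0.5 or 1 mM succinylacetone after brief vacuum infiltration. Keep them in dim light and read at 0, 24, 48 and 72 hours. Also try raising heme with its precursor 5-aminolevulinic acid (0.5 to 2 mM) and lowering it with gabaculine (125 to 500 µM), each for 24 hours in darkness in 20 mM Tris, pH 7.4. Opposite shifts are good evidence of a working sensor, though nuclear lines may barely respond. Hemin soaks can fail even good lines, probably through poor uptake. Responses vary between labs, so choose the treatment that cleanly separates your good lines from bad earliest, extending succinylacetone to five days if necessary.

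For the new batch, discard plants without clear signal in both channels, but don't favor the brightest, since they are more prone to silencing. Run six treated and six mock discs per line, paired across the midrib of young expanded leaves. That comes to about eight black 96-well plates, with wild type and a known responder on each. Keep gain and disc orientation fixed, and subtract equally treated wild-type background from each channel, because chlorophyll loss or porphyrin buildup can mimic a response.

Keep lines whose shift relative to mock approaches your known responder's in two independent runs. Then blot the top six to eight for full-length sensor and check localization in one confocal session. Test only the final three or four in both directions, and hold the runners-up until those pass. HPLC on these is optional, since total heme can stay steady while the labile pool shifts. With about 15 responders expected, you can afford to miss a few.

If the reader is too noisy, try the same discs on a widefield microscope or fluorescence imager. If discs deteriorate before responding, keep your current treatment and freeze tissue, running HPLC only on the winners. Either way, recheck the response in T1 plants, where dosage and silencing can change expression.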